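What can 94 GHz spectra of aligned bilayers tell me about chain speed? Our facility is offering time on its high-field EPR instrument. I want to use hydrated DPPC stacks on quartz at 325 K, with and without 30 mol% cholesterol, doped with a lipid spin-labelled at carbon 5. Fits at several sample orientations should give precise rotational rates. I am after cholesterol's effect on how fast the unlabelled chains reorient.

Best answer: These spectra come from the nitroxide's reorientation, whatever the field. In fluid DPPC simulations, cholesterol slows that label roughly twofold, while the host segment becomes much more ordered with little change in effective time. Other labs' results are mixed, so check your stacks by simulating them with and without cholesterol.

Compute P2 autocorrelations for the axis perpendicular to both N–C bonds and the axis perpendicular to both host carbon-5 C–H bonds. Fit two exponentials plus a plateau, taking order from the plateau and time from the weighted decay constants. If the time ratios differ beyond run-to-run error, don't transfer the label's slowdown.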